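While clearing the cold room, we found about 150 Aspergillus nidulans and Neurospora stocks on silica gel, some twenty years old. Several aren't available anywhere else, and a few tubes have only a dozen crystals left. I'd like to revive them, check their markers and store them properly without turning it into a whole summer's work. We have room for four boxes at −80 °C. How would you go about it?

I'd revive them in batches of about thirty and freeze duplicate glycerol stocks, which should take four to six weeks part time. Twenty-year-old silica stocks often survive if they stayed dry. Skip anything the Fungal Genetics Stock Center can supply, apart from a few for practice, then do the irreplaceable ones.

Let tubes reach room temperature before opening, because condensation ruins the remainder. Shake two or three crystals onto supplemented complete medium at 37 °C for Aspergillus, or supplemented Vogel's slants at 25 to 30 °C for Neurospora, using 25 °C for anything temperature sensitive. Handle Neurospora separately, as it overruns everything. For scarce stocks, start with one crystal and wait two weeks before trying another in liquid medium.

Check colour and requirements on minimal medium with all supplements and with each omitted, including a wild type. Grid Aspergillus on plates and keep Neurospora in tubes. Reserve purification and PCR for mismatches and markers you can't score.

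Freeze conidia from the first good culture in 20% glycerol without waiting for those results, using agar plugs for poor sporulators. Two vials each fit into four 81-place boxes, though the second set is safer in another freezer. Keep the originals, make fresh silica stocks of the unique strains and offer those to the stock center.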